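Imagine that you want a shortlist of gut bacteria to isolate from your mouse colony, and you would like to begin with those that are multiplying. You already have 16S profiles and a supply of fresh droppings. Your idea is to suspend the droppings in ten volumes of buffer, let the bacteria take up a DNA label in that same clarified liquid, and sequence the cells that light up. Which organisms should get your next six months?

That tube will probably give you no shortlist. Diluted fecal liquid sounds natural, but bacteria in it incorporate essentially no EdU, our DNA label, within three hours. Anything you sorted would be mostly background.

So mix the liquid 1:1 with reduced BHI broth, and incubate anaerobically with 20 µM EdU for three hours at 37°C. Expect labeling similar to pure broth. The evidence comes from one laboratory, so check against pure-broth and no-EdU tubes. Remember that your shortlist then ranks replication potential in this medium, which may differ from growth inside the mouse.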